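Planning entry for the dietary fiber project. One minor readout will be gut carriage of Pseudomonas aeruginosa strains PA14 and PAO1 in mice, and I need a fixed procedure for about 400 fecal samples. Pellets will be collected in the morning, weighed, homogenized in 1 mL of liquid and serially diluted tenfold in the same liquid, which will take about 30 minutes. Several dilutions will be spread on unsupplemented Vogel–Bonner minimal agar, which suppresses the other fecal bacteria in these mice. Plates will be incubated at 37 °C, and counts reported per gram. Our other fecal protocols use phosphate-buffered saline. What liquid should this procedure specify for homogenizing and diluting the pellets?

A mouse pellet weighs roughly 20 to 50 mg, so in 1 mL it makes up only a few percent of the homogenate, and by the second dilution the cells are in essentially pure diluent. The liquid therefore has to keep them alive, without letting them multiply, for about half an hour. Starvation in buffered saline acts over days for P. aeruginosa, far too slowly to matter. Phosphate-buffered saline also avoids osmotic shock and has enough capacity to hold the pH against the fermentation acids in so small a pellet, even if fiber raises them.

Growth is the opposite concern. The first tube contains some fecal nutrients, but cells leaving the gut will have a lag, and doubling at room temperature takes an hour or more. Thirty minutes allows little change against carriage differences usually measured in logs.

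The minimal agar deserves a closer look, because stressed cells can plate less efficiently on it, and carryover could alter its selectivity. A 100 µL inoculum of saline adds about 14 µmol of sodium chloride to some 25 mL of agar, a final concentration below 1 mM. Its phosphate is negligible beside that already in Vogel–Bonner medium, and it supplies no carbon or amino acids to support other fecal bacteria. Both strains are prototrophs that use citrate, so they need no supplement from the diluent.

Saline lacks magnesium, which stabilizes the outer membrane, but a brief exposure without a strong chelator should do little harm, and the agar supplies it. Clumping could lower counts, although homogenization and ordinary mixing between dilutions address that adequately for this readout. None of these effects justifies a separate reagent for 400 samples.

Specify sterile phosphate-buffered saline, pH 7.4, for both homogenizing and diluting the pellets, as in your other fecal protocols. I am confident it suits both strains and this timing.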